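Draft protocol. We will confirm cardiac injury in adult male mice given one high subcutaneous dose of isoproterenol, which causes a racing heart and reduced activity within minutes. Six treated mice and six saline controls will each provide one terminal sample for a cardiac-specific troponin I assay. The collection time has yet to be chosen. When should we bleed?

Comments. Skeletal muscle leakage is a common worry with injury markers, but this assay is specific to the heart. Relying on one sample after one trigger matters more, since it can miss a passing signal whose timing is poorly signposted. When illness takes days, troponin may rise and fall while mice still look well. Labs' findings vary, so those models need checking at about 24 and 48 hours.

That trap requires a silent interval. Isoproterenol acts on the heart within minutes and injures it rapidly, so the conventional early sample is appropriate.

1. Stagger the injections so that every mouse has the same interval.
2. Collect vena cava blood at about two to three hours.
3. Compare troponin with that of the saline controls, bled identically.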